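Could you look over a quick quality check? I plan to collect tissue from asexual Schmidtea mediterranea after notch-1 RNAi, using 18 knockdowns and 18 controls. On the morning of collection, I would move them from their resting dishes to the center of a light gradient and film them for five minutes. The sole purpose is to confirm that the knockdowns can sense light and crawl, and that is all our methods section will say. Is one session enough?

A hasty write-up might turn a successful run into "behavior was unaffected," which would be wrong. These glia-depleted worms look almost normal when rested, yet are slow to reach the dark, or never reach it, after 20 minutes of shaking under direct light. Controls tolerate that treatment. Anyone asking whether the knockdown impairs behavior needs measurements on both sides of it.

Your claim, however, is only that the animals can sense light and crawl. Directed travel away from light demonstrates both abilities, and a later failure under stress would not undo that demonstration.

Cover the arena, start each worm at the center, and note its position every minute. Expect the knockdowns to reach the dark side within two to three minutes, slightly behind controls. Check the films for steady crawling away from the light. For a formal test, compare mean positions with the midpoint using Bonferroni-corrected one-sample t-tests, leaving out time zero and including all 18 worms in each group.

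Go ahead with the single rested session, then collect your tissue.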